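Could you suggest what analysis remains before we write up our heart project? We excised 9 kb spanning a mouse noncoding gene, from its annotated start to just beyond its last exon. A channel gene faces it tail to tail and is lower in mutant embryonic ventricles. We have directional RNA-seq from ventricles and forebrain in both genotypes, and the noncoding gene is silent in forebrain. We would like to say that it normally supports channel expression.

First establish whether the allele sends new antisense RNA into the channel gene. The real promoter may lie upstream of your cut, in which case you kept the start and removed the stop. That could lower channel expression without any normal regulation being lost.

1. Give most attention to unique-read coverage across both flanking genes, split by strand and genotype and scaled for weak signal. Gene totals conceal extensions.
2. Locate real wild-type starts and ends on both strands, using CpG islands as promoter hints. Follow any transcript that loses its end onward in the mutant.
3. Test stranded counts between genotypes in retained windows on either side of the deletion.
4. Assemble mutant reads de novo, and verify junction-crossing transcripts with long reads.
5. Check forebrain. A decrease where the surviving promoter is inactive suggests DNA effects, dissection, staging or linked background.

An extension would limit your claim to this allele. Evidence that such extensions cause the decrease is thin, so test it by restoring a terminator. If good coverage shows none, you still need to separate RNA, transcription and DNA effects.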